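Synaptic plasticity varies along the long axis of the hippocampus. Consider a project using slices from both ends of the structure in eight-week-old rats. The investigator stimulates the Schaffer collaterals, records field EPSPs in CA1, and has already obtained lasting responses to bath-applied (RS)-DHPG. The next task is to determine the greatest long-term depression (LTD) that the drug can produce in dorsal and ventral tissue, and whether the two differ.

Most investigators would begin by applying the customary 100 µM to both. Although this nearly saturates receptor assays, it produces only about half the attainable LTD. The EC50 is roughly 120 µM dorsally and 70 µM ventrally, so both regions are on the steep part of their curves, where greater sensitivity can pass for greater capacity. Reaching the dorsal maximum takes about 1 mM.

1. Assign separate slices to vehicle, 10, 30, 100, 300 and 1,000 µM, and add 3 mM for dorsal tissue. Simply doubling the usual concentration will miss the plateau.

2. Cut all tissue the same way, retaining about four complete slices from each end. Remove CA3 and record submerged at 31°C, with GABA-A and NMDA receptors blocked.

3. Dissolve the drug freshly in saline, using 3.7 mg per 20 ml for 1 mM, and check the pH. A 10 mM aqueous stock would dilute the saline by 10%.

4. Collect an input/output curve at one to ten times threshold. Apply the drug for ten minutes, wash for 40 minutes, and repeat the curve.

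5. Regress EPSP slope on fibre volley amplitude to control for fibre recruitment. Calculate LTD (%) = 100 × (1 − gradient after / gradient before).

6. Fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and the Hill slope h is free. Test regional differences in maximum and EC50 separately with extra sum-of-squares F tests.

7. Accept a maximum only when the top two concentrations give similar depression and the fitted plateau is well constrained.

8. Verify that volleys remain stable and that mGlu1 and mGlu5 antagonists together prevent the depression, because selectivity at millimolar concentrations is unestablished.

These concentrations rest on limited evidence from young adult males. Locate the plateau again for other ages, later measurements or repeated applications.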